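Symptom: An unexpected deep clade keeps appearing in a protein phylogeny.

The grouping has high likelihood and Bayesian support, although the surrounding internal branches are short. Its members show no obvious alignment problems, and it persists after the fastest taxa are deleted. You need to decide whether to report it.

**Possible cause:** Faster lineages attract one another, stranding conserved sequences together. Moderate rate contrasts can sustain this after the extremes are gone.

**Test:** Score divergence without the tree. Tally unique substitutions at almost constant positions, and record where parsimony places 100 individually added random sequences of alignment length and average composition. Prune branches taking 5% or more, then rescore. Allow about four cycles.

**Action:** If the members stay lowest on both scores, report the clade as indistinguishable from artifact. It could still be real, and the test has limited validation, so examine other genes or shared indels.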